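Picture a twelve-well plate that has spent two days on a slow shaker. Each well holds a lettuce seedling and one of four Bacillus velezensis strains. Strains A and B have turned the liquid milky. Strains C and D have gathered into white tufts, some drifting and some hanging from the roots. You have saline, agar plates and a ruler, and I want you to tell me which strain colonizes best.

Most of you would wash until the tufts were gone and then plate. But attached tufts are biofilm, sometimes thicker than the root, and every wash discards more of your answer. Instead, dip each root twice, slowly, and photograph spares on either side of that step. Count some roots now. Put other colonized seedlings in fresh medium, each with a sterile neighbor, shake for two days, and count the neighbor. If the winners differ and your pictures show tufts falling away, lean on the neighbor's count. The first count was only a floor.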